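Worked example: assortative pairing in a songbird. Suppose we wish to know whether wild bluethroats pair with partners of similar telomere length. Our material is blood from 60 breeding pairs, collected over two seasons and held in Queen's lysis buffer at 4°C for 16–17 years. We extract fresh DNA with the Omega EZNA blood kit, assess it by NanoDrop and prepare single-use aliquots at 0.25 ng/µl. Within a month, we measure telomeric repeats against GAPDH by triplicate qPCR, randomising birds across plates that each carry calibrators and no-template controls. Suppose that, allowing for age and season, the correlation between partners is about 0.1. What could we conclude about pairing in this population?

The blood has been stored for 16–17 years, and NanoDrop reports concentration and purity without revealing DNA integrity. Could deterioration have hidden a strong resemblance between partners? It would have to alter the telomere-to-GAPDH ratio very differently from bird to bird. Reducing a true correlation of 0.6 to 0.1, for example, would require roughly five-sixths of the measured variance to be noise.

That is unlikely here. Queen's buffer contains EDTA and detergent, which suppress nucleases and preserve DNA for many years in the cold, and the short qPCR products tolerate moderate fragmentation. All samples had similar storage and the same fresh extraction. A uniform shift would leave the correlation unchanged, while any storage effect shared within pairs would tend to raise it. Randomisation also prevents plate differences from systematically making partners look alike.

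We can therefore read the result in the ordinary way. With 60 pairs, a correlation of 0.1 has a 95% confidence interval of roughly −0.16 to 0.35, with a P value of about 0.45. One bird's measured telomere length accounts for only about 1% of the variation in its partner's. Ordinary qPCR error pulls correlations somewhat towards zero, so the upper limit for true lengths is somewhat higher.

We conclude that there is no evidence of assortative pairing by telomere length after allowing for age and season. Strong assortment is unlikely, although a weak or moderate tendency remains compatible with these data.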